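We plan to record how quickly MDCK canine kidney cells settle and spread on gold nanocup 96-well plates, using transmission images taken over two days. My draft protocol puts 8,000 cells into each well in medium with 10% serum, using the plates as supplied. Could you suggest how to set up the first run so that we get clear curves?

Start by coating with 100 µg/mL polyethyleneimine (PEI) and seeding 20,000 cells per well. Apply 50 µL for two hours at 37°C, blanks included, then wash twice with sterile water, as free PEI is toxic. Caco-2 cells on these plates attach better and signal more strongly on PEI than on bare gold, and give sparse signals at densities like yours. The benefit is unproven for MDCK and results differ between labs, so include bare wells in your first run. Adopt PEI if signal and coverage both rise and the cells remain healthy.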